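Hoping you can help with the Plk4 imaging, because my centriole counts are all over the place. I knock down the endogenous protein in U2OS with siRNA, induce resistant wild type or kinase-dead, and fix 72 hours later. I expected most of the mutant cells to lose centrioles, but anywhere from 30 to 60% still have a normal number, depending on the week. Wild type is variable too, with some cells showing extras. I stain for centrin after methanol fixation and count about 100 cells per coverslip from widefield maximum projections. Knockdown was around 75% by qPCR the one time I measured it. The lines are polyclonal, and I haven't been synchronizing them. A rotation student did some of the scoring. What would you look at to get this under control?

I'd suspect variable knockdown first. At 75%, enough Plk4 can remain for duplication, and kinase-dead protein can stabilize that remainder, even producing extras. Fix the seeding density, transfect again at 24 hours and check endogenous-specific qPCR every run. Include uninduced siRNA cells: if they vary too, delivery is the problem.

Next is uneven expression, which also explains wild-type extras. Titrate to the lowest rescuing induction, stain for the transgene and pick clones if it's patchy.

Then tighten scoring. Co-stain CEP135 or CP110, since centrin also marks satellites, and count blinded through z-stacks. Score mitotic cells, where four centrioles is normal, rather than synchronizing. Having both scorers recount the same images quickly exposes disagreement.

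Run 300 nM centrinone for 72 hours as your loss control. If siRNA stays erratic, use centrinone with resistant G95L add-backs.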